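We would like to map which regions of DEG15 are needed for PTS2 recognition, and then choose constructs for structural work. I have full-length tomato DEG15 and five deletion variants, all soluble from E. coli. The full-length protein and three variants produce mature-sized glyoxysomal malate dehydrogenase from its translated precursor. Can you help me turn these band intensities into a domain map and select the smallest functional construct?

Those bands can arise through ordinary proteolysis, because this precursor's junction yields even to unrelated proteases. Your map might therefore chart only general protease activity. First require each construct to produce discrete mature thiolase and glyoxysomal citrate synthase from their precursors, with clean negative controls. Even full-length bacterial enzyme may fail despite calcium and calmodulin, although evidence is limited, so test it first. If it fails, build the map by complementing deg15 knockout plants. Preserve each variant's peroxisomal targeting signal, confirm protein accumulation, and immunoblot for thiolase and malate dehydrogenase maturation.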